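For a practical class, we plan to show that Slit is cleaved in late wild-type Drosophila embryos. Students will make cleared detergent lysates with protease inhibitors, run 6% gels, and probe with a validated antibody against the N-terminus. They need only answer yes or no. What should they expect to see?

Clearing a lysate raises the question of whether the informative piece gets thrown away. That misleads when the piece being detected extracts poorly, so that a cut protein looks uncut. It may happen with Slit's C-terminal fragment, although labs differ for unknown reasons: some see it near 80 kDa directly, others near 40 kDa after collagenase. Anyone missing that band should check both sizes and the discarded fractions before judging cleavage.

Your antibody, however, recognises the other end, and the N-terminal fragment is detectable in ordinary lysate. Its presence establishes cleavage wherever its partner goes. Run the class as planned. Students should expect full-length Slit with a band at roughly 150 kDa below it, and answer yes.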